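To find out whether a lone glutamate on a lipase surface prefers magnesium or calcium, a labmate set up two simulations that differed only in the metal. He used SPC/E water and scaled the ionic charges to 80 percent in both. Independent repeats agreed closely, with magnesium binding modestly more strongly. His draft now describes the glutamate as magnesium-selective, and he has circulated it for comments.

The claim is premature. Scaling both systems by 0.8 can leave calcium underbound, producing roughly 3 kJ/mol of false magnesium selectivity that every repeat will share.

He should tune each metal separately until its standard acetate binding free energy falls within the experimental range. Sensible starting factors are 0.80 for Mg²⁺ and 0.85 for Ca²⁺, applied to the carboxylate too, in neutral boxes. Support for 0.85 is limited, so his own acetate check matters. He should then repeat the lipase runs and keep the claim only if the preference clearly exceeds acetate's.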